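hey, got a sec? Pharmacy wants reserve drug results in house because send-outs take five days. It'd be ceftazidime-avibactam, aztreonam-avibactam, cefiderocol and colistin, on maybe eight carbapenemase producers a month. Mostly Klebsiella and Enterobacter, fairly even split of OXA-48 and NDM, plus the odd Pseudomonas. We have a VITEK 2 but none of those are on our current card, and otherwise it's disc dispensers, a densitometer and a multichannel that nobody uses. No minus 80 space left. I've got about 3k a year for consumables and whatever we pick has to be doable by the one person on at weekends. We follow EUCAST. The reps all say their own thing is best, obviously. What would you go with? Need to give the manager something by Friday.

I'd go with discs for three of them and commercial broth microdilution for colistin and for cefiderocol on the NDM producers. At about 100 isolates a year, that should fit 3k including QC, though get quotes. Nothing needs the minus 80.

1. Use EUCAST discs for ceftazidime-avibactam (10/4 µg), aztreonam-avibactam (30/20 µg) and cefiderocol (30 µg) on ordinary Mueller-Hinton, read at 16 to 20 hours. Report NDM producers resistant to ceftazidime-avibactam. Aztreonam-avibactam has no Pseudomonas breakpoints.
2. For colistin, use a single-isolate product such as UMIC or ComASP, since discs, gradient strips and VITEK are unreliable. Check shelf life and how many tests each pack commits you to.
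3. For NDM Enterobacterales, go straight to a cefiderocol microdilution kit with iron-depleted broth, checking EUCAST's product warnings before buying. Discs can read falsely resistant in these, even below the area of technical uncertainty, so many would need an MIC anyway. Use the kit for other isolates' uncertain zones too, and keep send-outs for unexpected resistance.
4. Run E. coli ATCC 25922, P. aeruginosa ATCC 27853, K. pneumoniae ATCC 700603 for the avibactam discs, and E. coli NCTC 13846 for colistin. Verify first with 20 or so isolates with referral results, including NDM producers.

Gradient strips are a good substitute if you can't source the aztreonam-avibactam discs. A combined microdilution panel is only better if pharmacy needs MICs on everything, and QC could stretch your budget.

For Friday, tell your manager it means next-day results for most isolates, no new instrument, and roughly 20 to 30 minutes' work per isolate.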